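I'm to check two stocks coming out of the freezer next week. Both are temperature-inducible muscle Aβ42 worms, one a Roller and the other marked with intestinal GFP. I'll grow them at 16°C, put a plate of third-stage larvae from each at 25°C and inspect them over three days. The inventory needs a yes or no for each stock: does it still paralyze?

Do the different markers matter here? They would if I were comparing onset, since Rollers paralyze later than GFP worms with the same construct, at least by word of mouth, and can look protected. For that I'd want a shared marker and similar Aβ levels.

But each stock gets its own yes or no, and three days leaves ample room for a slower line. Which one stops first can't change either entry. I'll upshift them as planned and pass each stock that paralyzes.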